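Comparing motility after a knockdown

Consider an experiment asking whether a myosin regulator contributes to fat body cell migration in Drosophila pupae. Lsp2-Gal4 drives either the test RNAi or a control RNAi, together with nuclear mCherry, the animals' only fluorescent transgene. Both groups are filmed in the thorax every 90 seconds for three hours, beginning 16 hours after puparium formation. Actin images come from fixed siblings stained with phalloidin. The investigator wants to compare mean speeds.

Live actin reporters can bias such measurements. With this driver, Utrophin-GFP and GMA-GFP both alter speed, the latter without obvious actin defects, which makes LifeAct-GFP the preferred label. Here, however, the moving cells express no actin reporter, and phalloidin is applied only to fixed siblings. No reporter control is needed, and the ordinary analysis applies. Track the nuclei, correct errors, and retain tracks lasting at least 90 minutes. Divide path length by duration, average within each pupa, and compare the groups with pupae as replicates.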